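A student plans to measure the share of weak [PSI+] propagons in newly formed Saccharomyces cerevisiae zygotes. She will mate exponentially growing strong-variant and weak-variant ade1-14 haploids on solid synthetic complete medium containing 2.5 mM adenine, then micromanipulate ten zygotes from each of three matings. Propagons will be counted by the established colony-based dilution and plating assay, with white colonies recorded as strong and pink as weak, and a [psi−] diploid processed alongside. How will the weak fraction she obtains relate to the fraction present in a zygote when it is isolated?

I picture the zygote just after fusion, holding both kinds of aggregate in one cytoplasm. Strong fibres begin taking most of the soluble Sup35, so its composition may already differ from the sum of its parents. That is part of the state she wants to measure. In the established assay, it then goes onto guanidine, which inhibits Hsp104 fragmentation quickly relative to a cell cycle. Existing propagons keep growing but largely stop multiplying, and division distributes them among descendants. After guanidine is removed, each carrier can found a colony of its own variant.

I wonder whether competition continues enough to distort that snapshot. An extra doubling of strong propagons alone would halve the weak-to-strong ratio, but that needs something like a generation's delay, which direct placement on guanidine avoids. Any cell retaining both variants will usually score white, and large weak aggregates may stay preferentially in mothers. Still, a few hundred propagons spread through a colony of perhaps a million cells should mostly end up apart. I expect a modest undercount of weak propagons from this, especially if slow Ade+ colonies are scored early.

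Could a cell carrying only strong propagons produce a pink colony? Guanidine changes propagon number without ordinarily changing the variant, and a recovering cell rebuilds its strong population within several generations. Early loss can give red sectors, while suppressor mutations can give odd colours, but these should be rare beside genuine weak colonies. The [psi−] control measures the mutation background. Restreaking pink colonies, checking curability and including a strong-only cross would matter most if weak counts are just a few percent.

I expect her fraction to be a reasonable estimate of the weak share of transmissible propagons at isolation, probably slightly low. She should transfer zygotes straight to guanidine, allow time for weak colonies to appear, and score colour on low-adenine medium, since the 2.5 mM adenine used for mating would suppress pigment.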